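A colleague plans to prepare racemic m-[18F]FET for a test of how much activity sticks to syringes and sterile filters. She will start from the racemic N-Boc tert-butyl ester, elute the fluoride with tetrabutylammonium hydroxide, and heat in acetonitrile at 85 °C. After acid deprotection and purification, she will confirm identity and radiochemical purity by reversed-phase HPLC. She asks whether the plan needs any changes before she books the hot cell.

Both the precursor and the intended product are racemic, and that settles the one concern this chemistry would normally raise. Boc-protected tyrosine-type esters lose enantiomeric excess during heated fluorine-18 labeling. Someone who needed the S tracer would lose about 20 points under her conditions, and would do better to start from an N-trityl tert-butyl ester or, failing that, to elute with tosylate. That person would also need chiral HPLC before and after labeling.

Her material starts with equal amounts of S and R, so its enantiomeric excess is already zero. Any interconversion in these achiral reagents runs equally in both directions and leaves the same mixture that she set out to make. A different precursor or eluent would have nothing to preserve, and chiral analysis would add nothing to her measurement of retained activity.

Her reversed-phase checks address what matters here, which is that the activity passing through the syringes and filters belongs to the tracer and not to free fluoride or a protected intermediate. She should book the hot cell and use the Boc precursor with hydroxide as planned.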